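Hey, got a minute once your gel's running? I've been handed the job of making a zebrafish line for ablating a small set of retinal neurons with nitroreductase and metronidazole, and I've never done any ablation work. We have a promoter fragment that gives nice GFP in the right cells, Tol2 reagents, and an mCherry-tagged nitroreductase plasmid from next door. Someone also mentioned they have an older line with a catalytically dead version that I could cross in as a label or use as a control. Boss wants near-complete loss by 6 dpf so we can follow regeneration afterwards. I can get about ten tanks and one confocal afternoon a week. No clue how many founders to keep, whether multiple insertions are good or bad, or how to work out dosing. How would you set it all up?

Sure. I'd make a Tol2 line with your promoter driving the mCherry-tagged nitroreductase, aiming for one strong insertion. First ask which enzyme next door has. NTR 2.0 needs roughly a hundredfold less metronidazole than the original, so it's worth getting before you clone.

Leave the dead version out. Nitroreductase is a dimer, so inactive subunits could pair with active ones and weaken ablation, and mCherry already labels your cells.

Inject about 25 pg each of plasmid and transposase mRNA at the one-cell stage, and raise 60 to 80 larvae with correct expression in three or four tanks. At about three months, outcross them and screen around 100 embryos each. Keep three to five independent founders, giving each F1 family a tank. Multiple insertions can boost expression but segregate and make ablation inconsistent, so outcross until about half the offspring are positive with uniform brightness. Keep the two lines that ablate best, and allow six to nine months overall.

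Pilot dosing from 4 to 6 dpf, with about 15 larvae per group. Try 2.5, 5 and 10 mM metronidazole for the original enzyme, or 0.1, 0.3 and 1 mM for NTR 2.0. Make it fresh in embryo medium, keep it dark and replace it daily. Include untreated transgenics and treated nontransgenic siblings, and take the lowest dose that clears the cells in healthy larvae. If loss is incomplete, start at 3 dpf if expression is on, or try ronidazole at around 1 to 2 mM.

For regeneration, wash three times, start feeding, and sample two, four and seven days later. Fixing each time point lets you image everything in one confocal afternoon. Confirm death with TUNEL during treatment, and add EdU after washout to identify newly born cells, remembering that the retinal margin adds neurons anyway. Check that your animal approval covers work beyond 5 dpf.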